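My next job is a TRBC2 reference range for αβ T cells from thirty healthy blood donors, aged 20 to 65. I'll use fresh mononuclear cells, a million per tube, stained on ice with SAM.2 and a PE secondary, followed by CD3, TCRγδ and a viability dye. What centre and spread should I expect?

All the variation will be credited to the donors, although it passes through a single detection step. When a marker barely clears background, small shifts in brightness move many cells across the gate.

The true centre should be near 60%, but indirect SAM.2 can miss anything from a few to over a third of TRBC2 cells, depending on the donor. My range could be too low and too wide. Other labs' findings are mixed, so I can't apply a correction factor, and normalising to single positives would still leave bias.

Since clones can't be swapped freely, I'll pilot SAM.2 and JX1.1 on several donors, each with conjugated JOVI.1 against TRBC1. I'll accept a pairing that gives distinct clusters, with TRBC2+ and TRBC1-negative fractions within a few points, and report against all αβ T cells. If neither passes, I'll report the TRBC1-negative fraction as inferred, only because these donors are healthy and only where there are two clean peaks.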